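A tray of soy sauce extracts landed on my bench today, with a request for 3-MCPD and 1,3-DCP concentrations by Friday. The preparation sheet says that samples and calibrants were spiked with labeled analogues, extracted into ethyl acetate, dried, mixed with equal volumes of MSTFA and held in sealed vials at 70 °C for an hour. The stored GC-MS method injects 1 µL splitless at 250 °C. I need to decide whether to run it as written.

MSTFA with small alcohols makes me look twice at the inlet. When reagent and untreated extract are injected together, the reaction has to happen in the liner. A hot liner probably drives off MSTFA, which boils near 130 °C, too soon. In that case I would try about 100 °C, or a cool start with a slow ramp, and still expect incomplete conversion. Even there, reports from different laboratories conflict, and I would need my own temperature scan.

These extracts, however, spent an hour with the reagent at 70 °C. That exceeds the 45 minutes or so needed in a vial, so the derivatives already exist. The inlet only has to vaporize them and pass them on. Cooling it would gain no conversion and could leave residues behind.

I will run the method at 250 °C. The septa stay unpierced until injection, because the derivatives are volatile. I will calibrate on analyte-to-analogue ratios, put a blank after the top standard, and confirm performance with a matrix spike at the reporting limit.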